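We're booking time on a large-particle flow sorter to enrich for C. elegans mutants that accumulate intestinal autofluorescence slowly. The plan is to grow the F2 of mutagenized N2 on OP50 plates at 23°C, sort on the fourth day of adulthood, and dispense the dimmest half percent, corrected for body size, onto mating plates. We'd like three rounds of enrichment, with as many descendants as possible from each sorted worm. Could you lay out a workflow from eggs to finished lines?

The main change I'd test comes three days before the sort ends up on your calendar: finishing a brief FUdR treatment. Whether a machine or a person picks them, Day 4 hermaphrodites have little sperm left. Most people would add males and keep away from a drug that stops eggs hatching. In fact, a transient dose followed by Day 4 mating gives more progeny than the mating by itself. The mechanism has yet to be worked out.

1. Prepare eggs from your parent strain and grow two synchronized groups on OP50 at 23°C.
2. Put one group on 25 µM FUdR at 48 hours after egg preparation. At 72 hours, wash it onto seeded plates with no drug. Give the other group the same transfers without FUdR, and let neither run short of food.
3. Six days after egg preparation, on adult Day 4, pass both through the sorter so that the pilot includes your real handling.
4. Mate the hermaphrodites individually with Day 1 wild-type males and count viable offspring. Examine the young too, because it isn't known whether the treatment affects their health.
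5. Raise the mutagenized F2 on the schedule you choose from those counts. Sort on Day 4 and pool the dim animals with Day 1 wild-type males.
6. Take their F2 descendants through the same treatment, sort and mating until you have completed three rounds.
7. Watch for the population to become dimmer over the rounds. Then found lines from single animals and keep those that remain dim on retesting.

Book the instrument for Day 4 exactly, as the advantage can't be assumed for later matings.

Make your choice after step 4. Leave FUdR out if the untreated group does equally well or gives all the offspring you can use. If you need more and the pulse plainly delivers them, include it before all three sorts.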